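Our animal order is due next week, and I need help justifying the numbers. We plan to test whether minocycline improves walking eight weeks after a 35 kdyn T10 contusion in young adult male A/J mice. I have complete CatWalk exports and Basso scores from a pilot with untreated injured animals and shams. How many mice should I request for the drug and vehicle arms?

Most people would first power the experiment to restore regularity index to about 95%. However, intact A/J mice manage only around 50%, and mild injury may leave that unchanged. You would be budgeting to close a gap that belongs to the strain. Print position has the same weakness.

Base your order on girdle support, which is the percentage of analyzed time spent on the two forepaws alone or the two hindpaws alone. Keep four-paw support as a secondary endpoint.

Average three or more uninterrupted runs for each pilot mouse, then estimate the between-mouse SD and the gap between injured animals and shams, whichever way it points. This endpoint has not been widely validated, so confirm that the gap survives speed adjustment and fits the Basso scores.

Next, decide how much of the gap a useful drug should close. For 80% power at two-sided α = 0.05, each arm needs about 16 × (SD/drug effect)² mice. If the gap were two SDs and you wanted to detect half of it, you would need about 16 per arm. Allow for losses and include concurrent A/J shams.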